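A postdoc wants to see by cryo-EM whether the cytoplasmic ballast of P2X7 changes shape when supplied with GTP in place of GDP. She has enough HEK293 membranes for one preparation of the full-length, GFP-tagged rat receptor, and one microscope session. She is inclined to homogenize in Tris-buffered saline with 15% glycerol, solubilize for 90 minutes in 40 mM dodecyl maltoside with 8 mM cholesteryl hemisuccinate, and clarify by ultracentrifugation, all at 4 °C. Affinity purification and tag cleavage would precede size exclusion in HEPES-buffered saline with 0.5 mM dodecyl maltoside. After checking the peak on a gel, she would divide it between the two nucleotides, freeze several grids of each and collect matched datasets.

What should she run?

The purification suits this receptor. Dodecyl maltoside at 40 mM is about 2%, ample for extraction, and 0.5 mM remains roughly three times its critical micelle concentration. Cold handling and cholesteryl hemisuccinate should limit damage, and size exclusion will reveal serious aggregation. Cleavage removes the concern that GFP might constrain the ballast.

The larger risk is that both datasets will show the GDP state. The ballast binds guanine nucleotides tightly, probably in the tens of nanomolar range, and is likely to arrive from the cells already holding GDP. At a grid concentration of 5 mg/mL, subunits of about 70 kDa would bring roughly 70 µM GDP with them. Assuming similar affinities, 100 µM GTP could fill only about 60% of sites at equilibrium, while 1 mM could exceed 90%. Equilibrium is not assured, however, because GDP that survives hours of purification may barely leave during a short incubation on ice. The actual release rate is uncertain, since rebinding could also explain its retention.

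Exchange is better attempted earlier, when sites are nearer a few micromolar and 1 mM GTP provides an excess of several hundredfold. The maps alone would be a late and unreliable check, as a partly occupied third phosphate is hard to judge at around 3 Å. Two identical structures could then mean either no shape change or no exchange.

She should keep the preparation but divide it before size exclusion, incubating the halves overnight at 4 °C with 1 mM fresh GTP or GDP and maintaining each nucleotide through its column run and freezing. Before using the microscope, she should rapidly desalt about 50 µg of the GTP sample, denature it and measure the released nucleotides by HPLC against an identically treated buffer blank. If GTP clearly predominates, she should collect the matched datasets. Otherwise, the session should wait while exchange continues.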